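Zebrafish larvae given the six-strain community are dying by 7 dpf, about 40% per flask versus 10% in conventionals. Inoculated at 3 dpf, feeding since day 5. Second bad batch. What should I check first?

My best bet is bacterial overgrowth and deteriorating water once food goes in, so first check when the deaths start. Losses only after day 5 point towards feeding, while earlier ones implicate the inoculum or derivation. Before changing the medium in any surviving flasks, plate dilutions and compare ammonia, pH and, if possible, oxygen with the conventionals.

I would consider the causes in this order:

- Food may be fuelling a bloom. Cloudiness, debris and a sharp rise in counts after feeding would support this. Halve the ration, replace half to two thirds of the medium daily, remove dead larvae promptly and keep to about one larva per ml or fewer.
- The starting dose may be too high. Aim for about 10⁴ to 10⁵ CFU/ml in total, using washed cells to avoid carrying over broth. Plate each strain's suspension, because equal optical densities can give very different counts.
- One strain may be harmful or taking over, particularly if you include Aeromonas, Pseudomonas or Vibrio. Plate homogenates of rinsed sick and healthy larvae, then reduce or omit whichever dominates the sick ones. An unfamiliar colony type suggests contamination, so plate the food and restreak your stocks too.
- Derivation may be weakening the larvae. Poor hatching, deformities or deaths in germ-free siblings would suggest this. Check bleach and PVP-iodine concentrations and timings, and rinse thoroughly.

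For the next run, split one derived clutch into germ-free and six-strain groups, each fed and unfed, with three flasks per condition and your usual conventionals. Count deaths daily. Deaths confined to fed, colonised flasks indicate a bloom, while deaths in both colonised groups call for a lower dose and then single-strain tests. If both fed groups die, suspect the food, and if all four do, suspect derivation.

If your endpoint is 7 dpf and feeding isn't part of the question, you can leave all groups unfed, provided your animal protocol allows it.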